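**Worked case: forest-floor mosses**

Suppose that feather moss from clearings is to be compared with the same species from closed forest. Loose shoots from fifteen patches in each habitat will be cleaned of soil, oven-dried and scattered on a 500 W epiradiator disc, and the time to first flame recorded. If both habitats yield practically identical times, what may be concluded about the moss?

The test applies fierce heating to a finely divided material. Wherever a process is pushed to finish faster than it can be cleanly started, measurements gather at the lower limit, regardless of how the specimens differ.

Moss leaves are mostly one cell thick, so this is a reasonable suspicion here. Matching times could conceal a real habitat effect. They would be uninformative if the recordings showed flame during scattering.

The established example is fine grass, which can ignite instantly on a 500 W disc, yet takes about 1–4 s on wire mesh 1 cm above it, at 370–400 °C. Pilot the moss in that raised position, using 0.2 g samples. Increase the gap if it lights immediately and reduce it if it only smoulders. Compare habitats at one fixed height, where every delay comfortably exceeds handling time.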